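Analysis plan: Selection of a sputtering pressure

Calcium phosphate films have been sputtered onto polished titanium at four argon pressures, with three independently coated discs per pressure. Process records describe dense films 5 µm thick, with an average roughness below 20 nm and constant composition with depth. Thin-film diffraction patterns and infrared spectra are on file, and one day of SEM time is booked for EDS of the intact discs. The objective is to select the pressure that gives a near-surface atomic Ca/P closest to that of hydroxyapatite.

The films are smooth, uniform and several times thicker than the EDS sampling depth, which is roughly 1–1.5 µm in dense apatite at 12 kV. This settles the measurement geometry. Polished sections are warranted when a coating is rough, thin or layered, as anodized coatings often are, because face-on ratios can then be inflated unequally and change the winner. Here the beam meets a flat surface and stays within one material. The discs will therefore be measured face-on as booked.

1. All discs will receive the same thin carbon coat and will be mounted level, with a conductive path to the stub.
2. Spectra will be acquired at 12 kV with a fixed working distance, beam current and counting time. A flat apatite reference will be measured at the start and end of the day to check quantification and drift.
3. Five separate fields will be measured on each disc, at positions chosen beforehand. Fields containing dust or handling scratches will be replaced, and the reason will be logged.
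4. Every spectrum will be processed with the same background and matrix corrections, and the results will be exported as atomic percentages.
5. The ratio for a disc will be its mean calcium value divided by its mean phosphorus value.
6. Each pressure will be summarized by the mean and standard deviation of its three disc ratios. Fields on the same disc will not count as independent replicates.
7. Pressures will be ranked by the absolute difference between their mean and 1.67. Candidates that cannot be distinguished given the variation between discs will be reported as tied.
8. The leading candidate will be checked for crystalline phases by diffraction and for carbonate by infrared spectroscopy, since an amorphous film or a mixture can also have the target ratio.

The conclusions will apply to approximately the top micrometer. Any later question about the outermost nanometers will require X-ray photoelectron spectroscopy.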